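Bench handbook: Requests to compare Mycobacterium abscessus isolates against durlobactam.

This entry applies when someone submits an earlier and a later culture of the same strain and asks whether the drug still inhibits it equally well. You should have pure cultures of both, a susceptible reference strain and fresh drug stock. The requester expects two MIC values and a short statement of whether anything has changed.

Most people reach for broth microdilution, but an unchanged result there cannot establish unchanged durlobactam susceptibility.

1. Use agar dilution, because PonA1 loss can raise that MIC over sixteenfold while broth shifts one dilution at most.
2. Pour 7H10 with twofold steps covering 1–128 mg/L, so large increases are visible.
3. Spot all three cultures together, including drug-free wells, and read at five days, so conditions match.
4. Flag repeatable rises of fourfold or greater, since twofold is normal scatter.
5. Label the finding nonclinical, because the evidence comes from one laboratory strain background.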